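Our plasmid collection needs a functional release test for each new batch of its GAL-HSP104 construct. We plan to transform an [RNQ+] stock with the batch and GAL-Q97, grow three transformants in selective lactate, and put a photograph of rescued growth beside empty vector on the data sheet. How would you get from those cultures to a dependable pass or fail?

Both of your genes answer to one inducer, so the product is put on trial the instant it starts being made. Anything that works gradually will look defective against a fast enough challenge. Q97 aggregates within hours, and sound Hsp104 can leave merely scattered colonies when cells go straight from lactate to galactose plates. You would end up rejecting good batches.

Write an overnight preculture in selective 2% galactose into the procedure, followed by density matching and tenfold spotting. This gives even rescue, probably as Rnq1 seeds dwindle and protected cells multiply. Pilot it with a trusted batch, adjusting the time until Hsp104 grows uniformly and vector is still inhibited, and make that your pass criterion. If you also spot directly, record colony numbers beside those for vector, since a consistent excess there points to an active plasmid.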